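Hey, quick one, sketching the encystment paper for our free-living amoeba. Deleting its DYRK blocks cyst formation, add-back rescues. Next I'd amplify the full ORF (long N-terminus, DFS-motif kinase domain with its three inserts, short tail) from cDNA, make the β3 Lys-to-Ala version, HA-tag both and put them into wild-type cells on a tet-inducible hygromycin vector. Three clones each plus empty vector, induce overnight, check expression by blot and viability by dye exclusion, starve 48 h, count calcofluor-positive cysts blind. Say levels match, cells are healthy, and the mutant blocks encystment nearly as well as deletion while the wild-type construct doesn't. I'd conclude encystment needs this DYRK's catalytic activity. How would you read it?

Your cyst count would measure whether the mutant protein interferes with encystment in cells that still contain their own DYRK. Several dull explanations are already covered. Dye exclusion argues against cell death, empty vector covers the inducer and selection, and the matched wild-type construct argues against an effect of the tag or simple overabundance.

The harder question is whether you could see the same result if catalysis were dispensable. I think you could. The β3 lysine helps position ATP, and DYRKs generally mature by autophosphorylating their activation loop, so the substitution may change conformation as well as turnover. A misshapen or stalled protein with an intact long N-terminus could trap partners needed for a scaffolding role, or occupy substrates that another kinase must reach. The wild-type construct would form working complexes and look harmless, even at identical levels. Deletion and add-back establish that the protein is needed, but do not separate these possibilities.

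The unusual domain adds to that uncertainty. DFS in place of DFG, with three inserts, does not mean the enzyme is dead, since the metal-binding aspartate remains. But nothing you describe shows that it transfers phosphate, or that the mutation stops it. Even a pseudokinase can depend on that lysine to bind ATP and hold its working shape.

I would read the result as dominant interference, compatible with a catalytic requirement, and I am fairly sure the stronger claim risks overreaching. I would make two changes. First, put both constructs into your deletion strain at near-native levels and compare rescue. Second, assay both HA immunoprecipitates for kinase activity, checking that comparable amounts of soluble protein are recovered. If an inactive mutant rescues, catalysis is probably dispensable. If only the wild type is active and rescues, your conclusion is well supported.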